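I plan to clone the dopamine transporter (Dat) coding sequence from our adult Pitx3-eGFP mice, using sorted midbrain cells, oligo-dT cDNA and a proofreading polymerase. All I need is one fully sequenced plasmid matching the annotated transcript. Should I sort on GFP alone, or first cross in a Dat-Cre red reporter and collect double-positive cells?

Best answer: People will warn about PCR mutations, but sequencing the entire insert will catch those.

What caught my eye was selection by one marker, since that can collect unexpected cell types and pass their properties off as the target's. Pitx3-eGFP does bring along Dat-low neurons, about half of them non-dopaminergic. They can make up most of an adult sort despite being only a tenth or so of labelled cells in tissue. For an expression reference, you would need a second criterion and a comparison with sections.

To mislead you, though, that mixture must affect what you are measuring. Extra neurons can dilute your template, but cannot change whether a clone matches the annotated sequence. Skip the cross, sort on GFP, amplify with Dat-specific primers, and sequence your clones as planned.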